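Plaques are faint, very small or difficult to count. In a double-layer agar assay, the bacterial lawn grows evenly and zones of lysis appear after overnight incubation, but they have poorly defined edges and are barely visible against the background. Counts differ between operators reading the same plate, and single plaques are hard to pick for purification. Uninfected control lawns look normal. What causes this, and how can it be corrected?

The most likely cause is that the lawn outgrows the phage, because the inoculum is too heavy or the overlay too stiff for the phage to spread before the cells stop growing. Reduce the top agar from 0.7% to 0.3 to 0.4%, or use agarose at a similar concentration, and pour about 3 mL per 90 mm plate on fresh, level base agar. Use log-phase cells and try a half and a fifth of the usual inoculum. Very soft overlays should be incubated upright so that they do not slide.

Poor adsorption is the next possibility, particularly if plaque size varies widely. Add 5 mM each of calcium and magnesium to the overlay, and incubate phage with cells for 10 to 15 minutes before pouring. Incubation conditions also matter, since overgrowth can obscure plaques by morning. Inspect plates at 4 to 8 hours for a fast-growing host, and try a temperature 5 to 7°C lower.

The quickest way to separate these causes is to plate one dilution, giving roughly 50 to 100 plaques, under the current conditions and with each change made singly, then combine whatever helps. Plaques that enlarge but remain turbid suggest a temperate phage or a partly resistant host. In that case, restreak the host from a single colony and try another susceptible strain, accepting that some turbidity may be intrinsic.

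The host may also display too little receptor in your medium. For example, Pseudomonas aeruginosa PAO1 growing in LB can carry little of the Psl polysaccharide that some of its phages bind. This does not hold for every phage and host, so check by comparing liquid cultures in your usual broth and a minimal medium, each with and without phage. If one clears better, try it for the preculture and both agar layers.

If contrast is still poor, flood a finished plate with 0.1% tetrazolium chloride and incubate until the living lawn turns red, leaving pale plaques. Including 5% glycerol in the medium or a subinhibitory dose of a beta-lactam can also enlarge plaques, but check that the titre is unaffected.

For consistent counts, read plates at a fixed time against a dark background with oblique light, and agree on scoring criteria from a photograph. Pick isolated plaques from unstained plates under a dissecting microscope, and confirm doubtful ones by spotting on a fresh lawn.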